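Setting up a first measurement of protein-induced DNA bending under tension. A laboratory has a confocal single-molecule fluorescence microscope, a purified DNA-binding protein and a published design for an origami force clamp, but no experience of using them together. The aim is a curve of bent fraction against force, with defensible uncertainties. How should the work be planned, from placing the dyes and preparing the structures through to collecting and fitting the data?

Begin with the binding site on a plain labelled duplex, to establish the FRET change and affinity before building any clamps. Place Cy3B and ATTO 647N on either side of the site, a few bases outside the footprint, aiming for an efficiency change of at least 0.2.

Next, fold five or six clamp variants spanning roughly 0 to 12 pN, cutting the spring strand for zero force. Follow the published protocol, typically with tenfold staple excess and 12 to 20 mM magnesium, then gel purify and check by TEM or AFM. Confirm that the protein binds in an origami-compatible buffer, and try the lowest and highest forces first.

Measure freely diffusing structures at 50 to 100 pM, with alternating excitation to exclude incomplete labelling. Collect about 5,000 bursts per variant, with and without protein, holding protein at one concentration that nearly saturates the slack clamp. Include a mutated site control and the duplex under matched conditions, and repeat with three independent foldings.

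Fit the histograms globally, sharing peak shapes where the controls justify it. Protein and origami together can produce a middle population of unknown cause. If one is absent from the duplex with protein but steady across sequences and forces, including zero, fit it with a fixed area and report it separately, since counting it as bent flattens the curve. Check that your conclusions survive varying that area. If it fails those tests, investigate dye effects, a real intermediate or fast exchange.

Then fit bent fraction, A_bent/(A_bent + A_unbent), against force with a two-state Boltzmann model. Take uncertainties from the independent preparations, since bootstrapping bursts misses day-to-day variation. The forces are calculated from a polymer model, so propagate its uncertainty too.

A protein titration at high force helps distinguish weaker binding from bound but unbent DNA. Immobilise the clamps if you also need rates.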